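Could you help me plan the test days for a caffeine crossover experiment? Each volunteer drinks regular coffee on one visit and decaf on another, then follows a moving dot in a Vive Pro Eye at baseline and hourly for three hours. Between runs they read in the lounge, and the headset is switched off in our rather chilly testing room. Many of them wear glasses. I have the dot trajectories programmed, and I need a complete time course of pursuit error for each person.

Gaze measurements depend on infrared light reaching the eyes, and glasses can block it by shoving this headset's lower rubber flaps across the illuminators. The wearer may see nothing wrong. Your design allows that to happen eight times per person, so one good fitting at baseline is not enough.

Leave the headset running to keep it warm, and check that its lenses and the spectacles remain free of mist. Before every run, hold the flaps down while easing it over the frames, make sure they have stayed there, and calibrate. If that fails, take it off, look for displaced flaps or condensation, and start again before declaring a missing time point. A volunteer's own contacts are the fallback. Support for these fixes is informal, so record how your retries turn out.

Then validate on head-fixed dots spanning the pursuit path. Skip half a second per dot and compute the mean and standard deviation of angular error over the following second, separately for each eye. Flag repeated identical samples. Glasses will still add error, so pilot whether your expected caffeine effect is detectable in people wearing them.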